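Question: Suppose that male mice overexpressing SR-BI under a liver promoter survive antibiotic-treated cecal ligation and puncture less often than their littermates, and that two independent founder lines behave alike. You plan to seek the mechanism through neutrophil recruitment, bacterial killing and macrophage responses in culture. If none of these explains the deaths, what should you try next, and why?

Model answer: Damage at the transgene's insertion site is an obvious thought, but independent founders make it very unlikely. More telling is that the altered organ draws on a common pool. When one consumer takes more, others may be unable to build reserves, so the decisive defect can lie in a tissue whose gene expression nobody meant to change.

The pool here is HDL cholesterol, from which mouse adrenals fill their stores. Liver-directed SR-BI overexpression can all but abolish those stores at rest, probably by intercepting the supply, and weaken the corticosterone response to sepsis. Continuing through immune assays could miss this and end by blaming an incidental difference.

I would therefore measure Oil Red O droplet area as a percentage of adrenal cortex, before surgery and at 24 hours. I would also compare septic corticosterone between genotypes, because a rise from baseline does not prove adequacy.

Next I would assign both lines and their wild-type littermates to steroid or vehicle. Replacement is 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, given subcutaneously just after surgery, with half doses on each of the next four days. Since steroids can lower control survival, disappearance of the genotype difference is insufficient evidence. An adrenal contribution is supported if a line survives better than its own vehicle arm and also shows the lipid and hormone deficits.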